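Dividing by osmolality, the total concentration of dissolved particles, is meant to make watery and concentrated urine comparable. It works for substances that dilute along with everything else. Those that hold steady acquire a spurious increase whenever drinking lowers the divisor.

Similarly, chlorine signals in mass spectrometry can be divided by the lead-containing ions used to generate them. Phosphorus removes these ions while largely sparing the signal, probably because the products remain reactive, so chlorine reads high. Both corrections import a change from the reference.

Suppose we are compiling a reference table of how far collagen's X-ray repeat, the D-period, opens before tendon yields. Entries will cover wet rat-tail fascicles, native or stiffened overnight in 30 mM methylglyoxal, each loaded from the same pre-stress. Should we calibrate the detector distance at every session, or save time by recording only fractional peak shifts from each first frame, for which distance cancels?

Fractional shifts also lean on a reference that may vary between groups, and any drop in it reads as a gain. Here the first-frame period, D₀, replaces osmolality or the lead ions, and methylglyoxal lowers it. The table would credit treated fibrils with greater reach for having started shorter. Unlike those cases, undoing the division is insufficient, since D − D₀ retains the offset.

Calibrate every session. The shortening can be 1–2 nm, against about 2.4 nm of native extension to yield, and fractional shifts cannot reveal it. Compare D₀ first. Where it differs, tabulate it with absolute D at yield and stiffness in MPa/nm, placing percentage strain last.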